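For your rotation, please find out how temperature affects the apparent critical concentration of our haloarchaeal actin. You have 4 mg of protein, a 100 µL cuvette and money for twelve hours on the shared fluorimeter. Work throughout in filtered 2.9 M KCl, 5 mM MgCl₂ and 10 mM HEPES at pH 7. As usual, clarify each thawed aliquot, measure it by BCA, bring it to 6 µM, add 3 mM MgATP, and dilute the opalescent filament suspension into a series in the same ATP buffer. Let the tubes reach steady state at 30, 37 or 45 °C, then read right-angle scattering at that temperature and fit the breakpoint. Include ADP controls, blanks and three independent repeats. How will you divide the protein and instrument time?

Assuming about 40 kDa, my 4 mg is 100 nmol, enough for roughly 16 mL at 6 µM. Eight 120 µL samples averaging 2.5 µM use about 0.1 mg. Three temperatures with three repeats therefore need 0.9 mg, and four-point ADP series add about half that. Even with clarification losses, protein is comfortable. Those 108 samples at four minutes each take just over seven hours, so instrument time is tighter and incubation belongs in heat blocks.

ATP is in at least 500-fold excess, which should last several hours unless hydrolysis is unusually fast. HEPES will shift about 0.2 pH units over this range, a modest contribution to an apparent value. KCl at 2.9 M remains below saturation in capped tubes, and blanks should reveal any buffer precipitate.

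The opalescence gives me more pause. At only 0.24 mg/mL, thin separate filaments should look nearly clear, so I may be diluting bundles. My series relies on polymer shrinking until it restores the free monomer pool. A thousand-subunit filament losing one subunit per second disappears in under twenty minutes, but bundles releasing subunits a hundred times more slowly would need over a day. Leftover polymer would lower the breakpoint, and faster disassembly in warmer tubes could then masquerade as a temperature effect on critical concentration. I don't know that this happens, but ADP samples that never assembled would not reveal it.

I'll allocate 1.4 mg and eight hours to the main series and blanks, plus 0.6 mg for clarification and BCA and an hour and a half for temperature changes. In the first repeat, I'll spend another 0.2 mg and an hour on matching series at 30 and 45 °C, diluted before adding ATP. If assembly and disassembly give the same breakpoint, I'll continue unchanged, and otherwise I'll incubate longer, reporting any persistent gap as bounds. That leaves 1.8 mg and ninety minutes for reruns.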